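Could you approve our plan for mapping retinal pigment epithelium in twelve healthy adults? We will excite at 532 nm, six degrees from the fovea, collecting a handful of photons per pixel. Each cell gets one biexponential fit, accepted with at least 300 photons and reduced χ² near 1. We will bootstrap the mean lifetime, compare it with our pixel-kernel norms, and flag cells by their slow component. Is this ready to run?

All your quality checks operate inside one method, while your comparison reaches across two. Resampling cannot expose a choice that stays the same in every sample, so the interval will promise too much. In functional MRI, for instance, restarting a randomly initialised cleaning step can reverse a ranking of pipelines, and bootstrapping a single run gives no warning.

What your bootstrap holds constant is pooling by cell. With dim retinal signals, that can yield longer mean lifetimes than kernel fitting, even when both pass your checks. Better sampling of the late photons is a possible, untested reason. Your healthy adults could therefore appear to exceed the norms.

Make two changes first. Fit the same recordings both ways and report the paired differences, comparing only matching kernel fits with your norms. You need your own measurement because other labs' results are mixed, and the gap can shift with photon count and fitting method. Then flag cells by phasor coordinates, which come straight from each summed histogram and repeat well. A single cell's fitted slow component repeats poorly even after pooling, so keep it for image averages.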